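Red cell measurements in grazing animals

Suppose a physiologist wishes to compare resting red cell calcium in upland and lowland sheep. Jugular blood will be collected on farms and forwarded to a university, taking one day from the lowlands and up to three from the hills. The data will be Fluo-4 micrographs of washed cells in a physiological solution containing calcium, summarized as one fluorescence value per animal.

The starting choice is citrate-phosphate-dextrose-adenine (CPDA), with tubes filled to their stated volume, carried at 4°C and examined within 72 hours. This recommendation is borrowed from healthy human blood, in which unrefrigerated heparin or EDTA samples show increased resting fluorescence within three days. The increase has not been firmly apportioned between calcium and the behavior of the indicator. If sheep cells respond similarly, routine posting would make the hill flock look different merely through its longer journey.

Red cells differ among species, and even the human findings differ among laboratories, so the procedure needs a local test. Blood from several sheep is kept in CPDA and in heparin, each at 4°C and 22°C, and shaken at intervals for the longest transit time. The same animals are then bled into heparin again, and all samples are prepared and imaged together. Handling is acceptable when hemolysis is near the fresh level and the fluorescence error, variability included, is slight compared with the flock difference sought.

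Use cold CPDA when it meets this standard, and another passing condition when it does not. Failing both, arrange faster transport or take the microscope to the farms.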